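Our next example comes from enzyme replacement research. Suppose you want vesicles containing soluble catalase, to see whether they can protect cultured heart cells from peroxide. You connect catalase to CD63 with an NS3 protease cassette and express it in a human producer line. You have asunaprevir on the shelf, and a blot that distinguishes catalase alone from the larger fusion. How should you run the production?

Grow the producers with no inhibitor at all. You might expect to protect the fusion with drug, then wash and warm the vesicles, but cargo packaged that way stays stuck to its anchor. Left alone, NS3 seems sluggish enough to let some cargo board before cutting it loose. Collect after two days, purify cold, and regard release as finished. Now, the evidence comes only from Cre in one cell line, so check your catalase. Blot it beside a small culture given 3 µM asunaprevir, and compare the free band per particle.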